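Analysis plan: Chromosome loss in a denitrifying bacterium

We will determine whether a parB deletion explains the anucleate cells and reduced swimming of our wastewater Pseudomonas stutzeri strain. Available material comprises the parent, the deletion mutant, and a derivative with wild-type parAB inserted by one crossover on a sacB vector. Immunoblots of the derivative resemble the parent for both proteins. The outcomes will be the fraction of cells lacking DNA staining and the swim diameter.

A quick analysis could wrongly blame a second mutation if the derivative stays defective. In P. aeruginosa, such integrants can retain segregation and motility defects despite normal-looking protein levels. Support is limited to one allele and background, so we will check this in our species.

Our primary comparison will therefore use a revertant, obtained by sucrose counterselection and verified by PCR and sequencing to lack vector, duplication and deletion. All four strains will be scored under matched conditions. Revertant recovery will map the defects to the replaced region, while persistent revertant defects will prompt a search elsewhere.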